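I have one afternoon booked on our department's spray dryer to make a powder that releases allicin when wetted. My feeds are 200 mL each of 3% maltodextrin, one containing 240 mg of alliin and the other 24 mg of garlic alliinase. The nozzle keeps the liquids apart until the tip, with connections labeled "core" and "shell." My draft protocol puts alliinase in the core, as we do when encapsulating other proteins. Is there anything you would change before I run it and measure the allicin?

Best answer: Yes, connect alliin to "core" and alliinase to "shell." With your draft, expect to give up over a fifth of the allicin.

Ordinary encapsulation aims to protect the protein, but alliinase keeps nearly all its activity when gently dried in maltodextrin. Your priority is to stop it working before the droplet dries. In the core it remains hydrated longest, and alliin can diffuse in to meet it. On the outside it is soon immobilized in the crust. That picture is the probable explanation, though it has not been seen directly.

Your amounts are fine. Pump each feed at 2.5 mL/min, with a 120 °C inlet and an outlet no higher than 50 °C. Give the dissolved powder an hour before assaying it. You can get at most 0.46 mg of allicin per mg of alliin, but your practical benchmark is the same recipe dried as two powders and then blended. Matching that shows that co-drying cost you little. Bring an airtight jar and desiccant, because damp air also triggers conversion.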